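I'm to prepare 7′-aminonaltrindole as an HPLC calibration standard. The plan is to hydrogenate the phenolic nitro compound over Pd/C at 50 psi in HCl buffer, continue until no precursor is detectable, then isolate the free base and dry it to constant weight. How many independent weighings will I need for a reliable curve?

Leftover precursor is the obvious worry, but the endpoint covers that. What bothers me is equating "precursor gone" with "product made". A catalytic step can send material into related forms that nobody counts. When transfer RNA is digested for analysis, some modified uridines emerge partly as a heavier species, probably created during cleavage, although digestion looks complete.

Here a relative would be weighed as standard. My target peak would be too small for its nominal concentration, and every unknown would read high, however many weighings agreed.

There is a specific candidate. In HCl buffer this hydrogenation can give a monochlorinated amine, probably on the phenol ring, with mechanism and extent unknown. I'll reduce the free base using acetic acid instead. Then I'll run positive-ion LC-MS, checking for 464.17 and 466.17 at about 3:1, against the target's 430.21, before calling any impurity over-reduced. I'll start with three weighings once purity is established.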